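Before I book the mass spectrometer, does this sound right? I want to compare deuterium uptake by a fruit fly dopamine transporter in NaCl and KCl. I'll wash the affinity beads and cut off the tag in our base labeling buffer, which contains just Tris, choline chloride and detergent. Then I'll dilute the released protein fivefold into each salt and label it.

Yes, that works. I would ask for dialysis into each salt if you were starting from an imidazole eluate. With the related serotonin transporter, samples carrying imidazole exchange more in potassium but much the same in sodium, so even identical carryover can skew the answer.

Your cleavage step delivers protein in the base buffer, with no eluent or competing sodium to carry over. Keep pH, temperature and deuterium content matched, run triplicates, and read differences beyond replicate error as ion effects. Book the instrument and dilute as planned.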